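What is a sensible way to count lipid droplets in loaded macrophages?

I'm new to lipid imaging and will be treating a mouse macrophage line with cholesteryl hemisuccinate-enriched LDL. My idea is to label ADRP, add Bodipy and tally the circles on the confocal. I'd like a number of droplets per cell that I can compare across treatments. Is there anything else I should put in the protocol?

Stain for LAMP-2 along with ADRP and Bodipy before you call any circle a droplet. With that LDL, RAW264.7 macrophages show very persuasive ADRP rings, but they also fill with lipid inside endolysosomes, which is probably where most of it is stored. Your tally could therefore overstate the droplets.

Not every lab gets the same result, so look in your own cells. Put all three stains on one coverslip, with a permeabilization you've verified keeps each signal. In single slices, run a line profile through the lipid. A LAMP-2 peak on either side points to an endolysosome. If the two proteins outline the same objects, you can't trust ADRP by itself. If they outline different ones, count both populations.

For scoring, I'd start by including acetylated LDL cells, which make real droplets, and choosing a LAMP-2 threshold that leaves those negative. Count only objects with ADRP and without LAMP-2, and list double-positive and unclear ones separately. Until that stain is done, label your graph "ADRP-decorated neutral lipid structures."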